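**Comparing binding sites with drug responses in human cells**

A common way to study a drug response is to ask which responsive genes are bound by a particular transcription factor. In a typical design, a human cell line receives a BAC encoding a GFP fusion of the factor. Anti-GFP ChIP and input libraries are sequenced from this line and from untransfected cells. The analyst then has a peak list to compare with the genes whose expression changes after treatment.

One part of that list should be presumed unreliable: the entire stretch of chromosome represented in the BAC. The cells contain extra copies of it, and their reads all map to the original locus. If copy number triples both ChIP and input, it also triples whatever remains after subtraction, so faint background may become significant. Untransfected cells have no corresponding increase. When total peaks are few, this stretch can contribute something like a quarter of them.

Begin by establishing the insert's complete coordinates. If none are recorded, align its end sequences or look for a raised block of input coverage specific to the tagged line.

Next, count the calls there that passed the controls. The chance expectation is the total peak count multiplied by the fraction of the mappable genome that the clone covers. Examine neighboring stretches of the same length too, because authentic sites also cluster.

Now set aside every call within the insert. This is the decisive step, and it applies even to strong peaks present in all replicates, since each replicate contains the same construct.

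Discover the binding motif from what remains, and review the removed peaks one at a time. Recover only those with independent support, for example a strong motif beside a distinct summit. Test random peak-sized windows from the insert, because a motif that matches many of them proves little. Unsupported peaks stay unresolved, including those at the tagged gene.

The removed set should be comparatively motif-poor, and the final map should show no crowding delimited by the insert. Only now assign genes and test their overlap with the drug response. Document the coordinates, removals and recoveries.

Experience with this problem is slight, and dosage is a likely but unproven explanation. Comparing ChIP/input ratios between lines should help, but still requires these checks. Filtering can discard real motif-free sites, so a warning label may be enough for an interval with normal density and motif frequency. Endogenous knock-in tags do not require it.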